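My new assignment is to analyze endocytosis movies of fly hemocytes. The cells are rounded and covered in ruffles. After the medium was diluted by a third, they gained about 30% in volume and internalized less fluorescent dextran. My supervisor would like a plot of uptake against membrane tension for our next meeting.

I cannot build a tension axis from volumes. The extra area is only 1.3^(2/3) − 1, or about 20%, and ruffles might supply that without tightening the membrane. Reduced uptake would not prove otherwise. I will measure tether force in the same hemocytes before and after dilution, alongside isotonic controls, and square the ratio to estimate relative apparent tension at constant bending rigidity. I expect about one, but that expectation comes from neutrophil-like cells and evidence elsewhere is mixed. Until I have checked, my axis will show osmolarity.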